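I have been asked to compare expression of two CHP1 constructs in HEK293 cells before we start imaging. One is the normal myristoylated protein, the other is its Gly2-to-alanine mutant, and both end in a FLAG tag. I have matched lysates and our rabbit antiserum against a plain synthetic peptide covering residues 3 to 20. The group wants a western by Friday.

I should expect the wild-type band to be weak or absent even at equal expression. A polyclonal serum against an unmodified N-terminal peptide can be almost blind to myristoylated protein, despite SDS and despite Gly2 lying outside the immunogen. Evidence for this is thin, so ours needs testing. I will probe dilutions of both lysates with the serum and with anti-FLAG. If wild type gives much less serum signal per unit of FLAG, I will suspect masking by myristate. Either way, my expression comparison will come from FLAG.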